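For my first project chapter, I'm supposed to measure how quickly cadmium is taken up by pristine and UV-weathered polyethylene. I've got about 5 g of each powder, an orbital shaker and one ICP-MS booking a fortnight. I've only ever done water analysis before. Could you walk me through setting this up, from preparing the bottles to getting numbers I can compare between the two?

I'd use a separate bottle for each time point and measure the cadmium on the plastic, because pristine polyethylene may remove too little to show in the water. Use your first booking for a pilot at 1, 24 and 168 hours, then run both powders together.

1. Sieve both to the same size range so that size doesn't masquerade as weathering.
2. Soak 50 mL polypropylene tubes and your filter holders overnight in 10% nitric acid, then rinse with ultrapure water.
3. Prepare 100 µg/L cadmium in 10 mM sodium nitrate with 1 mM MOPS. Adjust to pH 7 after spiking, since the standard is acidic. In the pilot, check that halving the concentration halves uptake, and work lower if not.
4. Weigh 50 mg of powder per tube and shake overnight in 1 mL of cadmium-free buffer to wet it. Avoid surfactants, which alter uptake.
5. Add 24 mL of cadmium solution and shake at 150 rpm at constant temperature. Lay the tubes on their sides, as polyethylene floats.
6. Take triplicates at 2, 5, 10 and 30 minutes and 1, 2, 6, 24, 72 and 168 hours, using 1.5 g of each powder. Include plastic-free controls for wall losses and cadmium-free blanks.
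7. Filter at 0.45 µm, check the pH of a portion, and acidify the remaining filtrate to 2% nitric acid. Rinse the powder for a few seconds, as trapped solution can rival the real uptake.
8. Shake powder and filter overnight in 10 mL of 2% nitric acid, then filter. Treat the control filters identically. Extracts keep until your booking.
9. Measure cadmium-111 with a rhodium internal standard, aiming to account for 90 to 110% of the dose. Adjust the powder mass so it takes up under 10%.

Uptake, q, is the blank-corrected extract concentration times its volume, divided by powder mass. Fit q = qe − (qe − q0)exp(−kt) by nonlinear regression, with q0 free and no (0,0) point. The q0 allows for fast early diffusion into the plastic. Forcing the curve through zero can inflate k differently for each powder and even reverse their order. Compare the rate constant k and plateau qe separately, with confidence intervals, treating differences in k under twofold cautiously. If pristine uptake is barely above the blank, use more powder, or report an upper limit without fitting a rate.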